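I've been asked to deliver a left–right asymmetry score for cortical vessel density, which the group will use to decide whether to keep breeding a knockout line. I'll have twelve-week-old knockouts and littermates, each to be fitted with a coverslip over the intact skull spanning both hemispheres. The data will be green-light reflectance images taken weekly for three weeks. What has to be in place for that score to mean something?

The score depends on seeing vessels equally well on both sides, so I need to start with the window. My instinct would be to spread one layer of cyanoacrylate or Metabond-like methacrylate and coverslip it wet. That leaves permanent blind patches. A patch over one hemisphere could pass for low vessel density, and masking it would cost me the comparison with its mirror region.

I'll use Norland Optical Adhesive 61 (NOA61), which leaves fewer patches and shows more surface vessels. Perhaps it helps that it stays liquid until cured, but that isn't established, and thin coats of our usual glue might do as well.

At surgery I'll clean and dry the bone, with no chemical pretreatment. I'll put a little adhesive in the center, remove bubbles, lower a 10 mm coverslip (0.13–0.16 mm thick), and fill from the edges. Then comes the step I mustn't rush: inspecting under magnification and removing every remaining bubble. This adhesive bubbles easily, and curing locks bubbles in. With the eyes shielded, I'll cure at 310–330 nm for two to five minutes, stopping once it's solid because curing can generate heat.

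Our schedule fits the four weeks these windows are known to last, though I may see mild clouding after two.

Results differ between labs, so I'll first make about three full-size windows each way on fresh surplus cadavers. An hour later, a colleague blind to method will score the obscured fraction under magnification. Only a gap larger than the spread within each method counts, and it won't tell me the cause. If both sets are very patchy, I'll revisit skull preparation and bubble removal. Dead bone may behave differently, so I'll also inspect the first live mice weekly.

Unless our usual windows prove uniformly clear in live animals, this cohort gets NOA61.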